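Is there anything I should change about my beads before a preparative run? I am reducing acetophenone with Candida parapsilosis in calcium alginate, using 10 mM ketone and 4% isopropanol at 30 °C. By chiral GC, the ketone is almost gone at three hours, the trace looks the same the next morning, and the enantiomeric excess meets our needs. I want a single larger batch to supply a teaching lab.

Conversion by alginate-entrapped yeast can depend on the ion that set the gel, but the difference between zinc and calcium matters mainly for sluggish ketones. If yours were still far from finished after a day, I would suggest curing the beads in 2% w/v zinc chloride for 12 hours and comparing them with calcium beads. Fresh zinc beads of this yeast can push such reactions considerably further, and their poor durability costs nothing in a single run.

Your ketone, however, is almost gone in three hours. On easy substrates that level off so quickly, expect both kinds of bead to finish at about the same conversion. You have essentially no lost yield to recover, so keep the calcium.

Make the larger batch with the same bead diameter, cell loading and bead mass per mL. Hold the ketone at 10 mM, the isopropanol at 4% and the temperature at 30 °C, and mix well enough to keep the beads suspended. Sample at two and four hours, confirm the plateau and enantiomeric excess, and work it up as usual.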